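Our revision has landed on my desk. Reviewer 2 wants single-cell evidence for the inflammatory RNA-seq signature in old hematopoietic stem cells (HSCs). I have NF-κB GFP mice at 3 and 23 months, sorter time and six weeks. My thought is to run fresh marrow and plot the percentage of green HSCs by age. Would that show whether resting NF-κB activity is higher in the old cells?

I should build the reply on several endogenous measurements in fresh cells. Flow staining gives me single-cell values for surface IL-6R and TLR4 on HSCs and phospho-p65 in LSK cells, the broader stem and progenitor fraction. I'll add HSC Il6 mRNA and interpret the set as a whole, since other pathways also control Il6 and those receptors, and age alters the LSK mixture.

My original plot could tell the reviewer the opposite story. There is an NF-κB GFP line in which the green fraction of HSCs shrinks with age while these measurements, made separately, increase. Counting gated cells above a threshold needn't reflect average activity.

To see how our mice behave, I'll log percent GFP+ while sorting total HSCs from untreated animals of both ages, then quantify Il6 and several other target transcripts in them. If the trends diverge, GFP can't stand alone.

Induction and replating experiments would characterize the reporter without establishing why its percentage drops. The endogenous panel goes in the main figure.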